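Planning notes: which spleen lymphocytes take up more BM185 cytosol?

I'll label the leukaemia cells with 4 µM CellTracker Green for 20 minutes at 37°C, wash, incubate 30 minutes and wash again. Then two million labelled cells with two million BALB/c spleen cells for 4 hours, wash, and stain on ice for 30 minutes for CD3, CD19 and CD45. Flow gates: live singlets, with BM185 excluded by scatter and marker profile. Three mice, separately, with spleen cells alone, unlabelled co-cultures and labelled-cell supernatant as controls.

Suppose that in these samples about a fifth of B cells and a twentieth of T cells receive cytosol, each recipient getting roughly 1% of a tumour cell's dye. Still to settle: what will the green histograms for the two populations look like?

CellTracker Green is trapped in the cytosol, so a recipient's signal scales with the amount it acquires. At 4 µM, labelled tumour cells should be roughly a thousand to ten thousand times brighter than unstained lymphocytes. Receiving 1% would put a lymphocyte roughly ten to a hundred times above background, which is readily detectable.

Could crowding in the dish drive transfer that wouldn't happen in a mouse? That bears on a later claim about living animals, but the histograms record what happened in these cultures, and B and T cells share the same well.

On a log axis, both histograms should show a large negative peak matching the controls, plus a smaller, broad positive peak about two decades below the labelled BM185 cells. That peak will hold about 20% of B cells and 5% of T cells, at similar brightness in both. Median fluorescence of each whole population will barely move, so I'll report percentage positive per mouse. B cells should come out about fourfold higher, with similar uptake per recipient.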